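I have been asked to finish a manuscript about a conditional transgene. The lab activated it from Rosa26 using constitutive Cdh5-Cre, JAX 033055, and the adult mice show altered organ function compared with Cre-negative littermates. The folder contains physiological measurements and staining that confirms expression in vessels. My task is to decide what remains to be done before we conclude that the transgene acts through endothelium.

The littermates tell me that the effect requires Cre, but they cannot tell me where. I have to allow for sensory neurons, because this line recombines in almost all of those in the dorsal root and nodose ganglia. A short spell of embryonic promoter activity is the likely explanation, so finding no Cdh5 in adult neurons would prove nothing. Altered sensory input could change organ function while looking like a vascular effect.

First I will collect both kinds of ganglia from several untreated adults, along with any others supplying the organ. I will stain for the transgene product, NeuN and an endothelial marker, then score the proportion of positive neurons against transgene-negative controls. I expect stellate sympathetic neurons to be negative and will tally them separately. Support for this pattern is narrow, and our allele could differ.

Next I will repeat the physiology with the same allele under Tie2-Cre, which spares dorsal root ganglion neurons, checking its ganglia and confirming endothelial activity in both crosses. If the phenotype appears only when neurons are recombined, I will write that they are implicated, although endothelium may still contribute.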